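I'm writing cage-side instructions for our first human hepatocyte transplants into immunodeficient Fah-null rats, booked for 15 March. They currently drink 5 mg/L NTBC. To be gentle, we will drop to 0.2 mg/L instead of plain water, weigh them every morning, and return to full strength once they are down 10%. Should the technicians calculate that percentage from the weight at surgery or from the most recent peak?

**Best answer:** Neither baseline should set routine bottle changes. Rat weight is an unreliable guide to liver damage, and even 0.2 mg/L kills if continued while you wait.

Print dates on the cards. Starting 8 March, give seven days at 0.2 mg/L, then four at 5 mg/L, and keep repeating. Letting low phases run to nine days can kill around half. Keep weighing, but only to rescue early or apply humane endpoints.

This timing has modest evidence behind it, so first verify survival, enzymes and fibrosis in untransplanted rats, postponing surgery if necessary.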